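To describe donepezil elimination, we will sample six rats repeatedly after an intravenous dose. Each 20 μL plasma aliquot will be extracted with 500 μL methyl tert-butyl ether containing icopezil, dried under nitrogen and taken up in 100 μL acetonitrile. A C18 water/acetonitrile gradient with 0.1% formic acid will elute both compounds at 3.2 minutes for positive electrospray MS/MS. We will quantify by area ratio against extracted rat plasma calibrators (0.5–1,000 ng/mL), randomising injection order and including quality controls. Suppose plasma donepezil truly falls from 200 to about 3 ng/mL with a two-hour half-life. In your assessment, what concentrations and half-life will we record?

The calibrators and samples share the same species of plasma, extraction and reconstitution, so average recovery and any peak distortion from injecting acetonitrile should cancel. What differs is the individual animal and its condition during repeated bleeding.

Lipids surviving extraction could therefore suppress or enhance ionisation differently in samples and calibrators. Icopezil is an analogue rather than an isotopic standard, so cancellation need not be perfect. However, it is a similar basic compound eluting at the same moment, and the extract contains little plasma. A constant residual bias would shift concentrations without changing the slope. Altering the half-life by 10% would require the area ratio to drift roughly 1.5-fold across the profile, whereas residual effects of roughly 10% are more plausible.

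Carryover could inflate late samples when randomisation places them after high ones. A 0.1% carryover from 200 ng/mL adds only 0.2 ng/mL, however, and blanks after the top calibrator would reveal anything worse.

The recorded concentrations should fall from about 200 to about 3 ng/mL, typically within roughly 10–15% of the true values and all inside the calibration range. That decline spans six half-lives, or about twelve hours, and the fitted half-life should be close to two hours.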